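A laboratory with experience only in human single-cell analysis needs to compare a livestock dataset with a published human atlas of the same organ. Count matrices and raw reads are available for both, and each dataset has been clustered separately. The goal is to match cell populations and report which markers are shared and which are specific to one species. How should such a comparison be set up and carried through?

Annotate each species independently, match populations through orthologues, and then compare markers calculated within each species. Start from the existing matrices, with comparable quality control and clustering depth. Realign only if processing differs substantially, such as in intron counting, or if short livestock 3' UTR annotations are losing reads.

Download one-to-one orthologues from Ensembl BioMart, joining on gene IDs. Match clusters with MetaNeighbor, treating reciprocal best hits with AUROC above about 0.9 as strong candidates, and cross-check with Seurat label transfer. Allow populations to remain unmatched, because integration can force false agreement. SAMap is a good alternative when duplicated gene families matter.

For each matched population, run a donor-level pseudobulk comparison in edgeR against the same background cell types in each species. Call markers shared when both pass, for example, FDR below 0.05 and log2 fold change above 1. Call them species-specific only with evidence that the effects differ, ideally a species by cell type interaction, since missing significance may just reflect fewer donors.

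Before reporting any marker as absent, inspect read coverage at its locus, as annotation gaps often mimic biology. Also check the cluster's top markers for surprising names, since a mislabelled shared gene can look species-specific. In some horse EquCab3.0 annotations, for example, mast cell tryptase appears to be labelled RET. Align any suspect's protein against human proteins, then correct confirmed errors in the mapping and rerun the comparison. Report genes without one-to-one orthologues separately, note that species is confounded with protocol and sampling, and confirm the main differences in independent data or by in situ hybridisation.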